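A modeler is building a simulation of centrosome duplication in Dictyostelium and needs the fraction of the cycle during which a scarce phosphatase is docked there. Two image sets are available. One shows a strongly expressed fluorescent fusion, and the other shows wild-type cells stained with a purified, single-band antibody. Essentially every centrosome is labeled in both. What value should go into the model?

Let N(t) be the native centrosomal pool. The fusion reports roughly N(t) + E, where E is binding caused by overexpression. The antibody reports N(t) + X, where X is any cross-reaction with a permanent protein, which one band cannot exclude. If E and X persist, both signals stay positive even when N(t) is zero. Agreement therefore cannot justify a value of one.

Remove both terms by filming a healthy endogenous mNeonGreen knock-in. If it is faint, double the tag, since stronger expression restores E. Enter the detectable residence time divided by the cycle length.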